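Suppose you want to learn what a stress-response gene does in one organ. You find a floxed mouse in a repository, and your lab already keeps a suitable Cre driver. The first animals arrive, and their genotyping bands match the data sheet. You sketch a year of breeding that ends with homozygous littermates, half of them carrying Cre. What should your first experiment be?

Compare Cre-negative homozygotes with true wild-type littermates under conditions that induce the protein, and sequence the insertion junctions. Do both before you build the cohorts.

Why? Your design assumes that the inserted DNA does nothing until Cre arrives. Usually that is true. But the floxed Atf4 allele MGI:4360510 carries a cassette that disrupts its first splice donor, and its homozygotes are reported to be ATF4-deficient already. The evidence is narrow, but treat that line as null until your own stock shows otherwise. Deleting a dead gene changes nothing, and routine PCR will not warn you.

So breed heterozygotes together, look for missing or sickly homozygotes, apply your stimulus and run a blot. Subtract background, correct for loading, and divide the homozygote signal by the wild-type signal. If the answer is about one, the mice are normal and Cre removes the protein, carry on. If it is clearly reduced, always include wild types. If it is about zero, you need another tool for your organ. And if the stimulated wild type has no band, fix your assay.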